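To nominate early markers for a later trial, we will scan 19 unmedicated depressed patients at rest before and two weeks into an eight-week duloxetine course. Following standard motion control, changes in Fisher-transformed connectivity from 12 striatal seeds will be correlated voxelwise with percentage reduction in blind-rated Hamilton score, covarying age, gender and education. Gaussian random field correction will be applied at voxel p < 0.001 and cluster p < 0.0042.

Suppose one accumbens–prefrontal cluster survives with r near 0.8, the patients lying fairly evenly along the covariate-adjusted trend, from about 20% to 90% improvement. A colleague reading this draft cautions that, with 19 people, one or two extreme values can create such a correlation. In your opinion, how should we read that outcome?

Your colleague's concern would apply if most patients formed a shapeless cloud, with one or two far away pulling the line. You describe patients spread fairly evenly from 20% to 90% improvement along the adjusted trend. Removing one or two from that pattern should change r only modestly, and showing the scatterplot with leave-one-out values would make that clear.

The size of r deserves more caution because of how the cluster was selected. With 19 patients and three covariates you have 14 degrees of freedom, so a two-sided voxel threshold of 0.001 already requires a partial correlation of about 0.74. Any surviving cluster will therefore show r near 0.8, even if the true association is considerably weaker. That inflates the estimate without invalidating the detection. Your cluster threshold accounts for the 12 seeds, and the strict voxel threshold is where random field correction behaves reasonably, though not perfectly.

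Connectivity at two weeks might also accompany improvement that has already begun. That is plausible and affects its added clinical value, but it doesn't disqualify it as an early marker.

I would read the outcome as a credible association across the sample, not driven by outliers, and sufficient to nominate early accumbens–prefrontal connectivity change for the later trial. Fix the seed, cluster mask and direction now, and power that trial for a correlation well below 0.8. It can then test whether the marker adds to week-two Hamilton change and, with a comparator arm, whether it is specific to duloxetine.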